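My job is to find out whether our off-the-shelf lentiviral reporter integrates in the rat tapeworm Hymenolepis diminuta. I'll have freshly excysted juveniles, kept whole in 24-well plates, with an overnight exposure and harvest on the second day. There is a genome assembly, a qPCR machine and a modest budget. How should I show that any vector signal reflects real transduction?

My cell culture habit would be to block it with an antiretroviral. But these targets are complete animals, with their own surface between the medium and everything I want to inhibit. Wherever an organism controls what gets in and stays in, a failed block has two readings: the process is absent, or the blocker never arrived. I could see equal signals, choose the first reading, and abandon a working method.

There is reason to take that seriously in a flatworm. In intact schistosomula, the provirus signal can persist under AZT, an integrase inhibitor and even nevirapine, which needs no activating, while sequence evidence supports integration. Exclusion or export might explain it, though neither has been demonstrated. I can only suspect the same of tapeworms. A side experiment would test their sensitivity, with the same stocks on mammalian cells to show that the reagents work.

The verdict has to come from elsewhere. I'll split DNase-treated vector, heat half at 65°C for two hours, and compare early and late cDNA at harvest. The heated group should sit near background. Since intact particles could still deliver DNA that never integrates, I'll also sequence junctions, accepting only vector ends attached to 30 or more uniquely mapped tapeworm bases. I'll claim transduction if both tests pass.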